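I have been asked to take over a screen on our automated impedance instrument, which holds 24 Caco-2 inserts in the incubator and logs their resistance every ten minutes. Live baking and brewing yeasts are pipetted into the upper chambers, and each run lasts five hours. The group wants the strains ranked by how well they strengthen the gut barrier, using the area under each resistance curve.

What would that area measure? Live yeast tend to lift Caco-2 resistance for about six hours, even when junctions are opening. They may add resistance by collecting on the surface, although that is unproven. Our instrument passes current through the same yeast and cells as handheld electrodes would, so a damaging strain could top my ranking.

I will qualify the inserts electrically, then rank by dye passage. Lucifer Yellow goes in apically at 1 mg/mL with the yeast. I will read basal fluorescence, F, at the start and hourly (excitation 425 nm, emission 540 nm), and calculate 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), using yeast-free controls. Reliably exceeding 100 means leakage, while falling below it supports tightening.

Dye builds up slowly, so the runs must lengthen to at least seven hours, with a pilot setting the endpoint. Two doses and a known harmless strain will help reveal a nonspecific rise. Before crediting junctions with any change, I also need a cell-death assay and a look at ZO-1 and occludin.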